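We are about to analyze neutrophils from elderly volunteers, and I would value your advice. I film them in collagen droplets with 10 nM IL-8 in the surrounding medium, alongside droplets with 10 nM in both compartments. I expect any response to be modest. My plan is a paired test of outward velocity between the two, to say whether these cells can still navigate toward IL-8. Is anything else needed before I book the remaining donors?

Yes, because that comparison could miss modest navigation. With IL-8 in both compartments, neutrophils can still edge outward, perhaps because the matrix captures some and lowers its free level inside. Your test would count that as background. Give each donor an unstimulated droplet and another with IL-8 confined initially to the gel. Pair your medium-only velocities with the unstimulated ones, then verify that gel-loaded droplets give inward migration. Let the double-loaded condition answer only whether IL-8 raises speed. Observations of this drift are few, so plot yours before assuming its size.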